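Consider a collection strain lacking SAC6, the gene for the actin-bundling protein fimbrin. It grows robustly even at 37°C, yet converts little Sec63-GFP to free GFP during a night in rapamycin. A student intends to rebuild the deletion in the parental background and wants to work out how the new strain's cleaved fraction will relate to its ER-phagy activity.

Roughly, measured cleavage equals vL + (1 − v)D, where v is the surviving fraction, and L and D describe cleavage in living and dead cells. Since D is unknown, interpretation requires v near one, whatever the culture size. Fimbrin loss should impair growth, so this stock's vigor suggests suppression. Rebuilding should then lower v, as with end3Δ, though only viability measurements can confirm that for SAC6. Therefore, shorten both protein absence and stress. Deplete degron-tagged Sac6 with 250 µM auxin for 90 minutes, verify loss, add 200 ng/mL rapamycin, and compare Atg11–Atg40 colocalization with controls at zero and three hours.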